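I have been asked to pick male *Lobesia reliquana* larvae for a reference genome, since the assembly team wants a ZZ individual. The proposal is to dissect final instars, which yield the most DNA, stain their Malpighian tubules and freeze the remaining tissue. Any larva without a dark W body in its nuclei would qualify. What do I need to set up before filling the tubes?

My whole selection would rest on not seeing something. In *L. botrana*, that is unsafe at this age: the female body is clear in third instars, but tiny in the highly polyploid nuclei of fifth instars, some of which show none. If transcription of parts of the W is what stops its copies gathering, better staining would hardly help. I cannot assume that *L. reliquana* behaves either way, since even within *Grapholita*, *funebrana* keeps a large body and *molesta* does not.

So I need a check in my own species. I will sex about 20 female and 20 male final instars by their gonads, have someone code the slides, and score about 30 tubule nuclei per larva. Only if the sexes separate cleanly will a negative slide count as a male. Otherwise I will try identifying testes in each candidate as I dissect it.

One overlooked female would give the team a ZW genome. I will freeze the larvae individually and release only one that has visible testes or has passed a validated slide test.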